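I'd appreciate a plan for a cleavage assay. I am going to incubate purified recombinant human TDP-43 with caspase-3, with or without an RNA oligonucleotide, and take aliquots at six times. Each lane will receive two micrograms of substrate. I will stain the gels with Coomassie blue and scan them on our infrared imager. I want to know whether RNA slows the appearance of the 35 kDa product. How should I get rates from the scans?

Read the bands directly by densitometry. Detection of this fragment needs special checking on westerns of endogenous protein, where Abcam ab57105 shows a faint band in SH-SY5Y lysates that Proteintech 10782-2-AP does not reliably show. Evidence for that is limited and varies between labs, so people doing those blots should compare both with a knockdown control. Your gel is stained for total protein, so no antibody affects what you see.

1. Include substrate-only and enzyme-only lanes to identify bands that are not cleavage products.
2. Stop each aliquot by heating it in SDS sample buffer, and run both conditions on the same gel.
3. Add a dilution series of substrate to confirm that the signal is linear.
4. Scan without saturation, and subtract local background from the intact and 35 kDa bands.
5. Divide each signal by the intact band at time zero, and plot it against time.
6. Fit the early, linear part of product formation in independent reactions.

Go ahead with Coomassie, and compare those slopes with and without RNA.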